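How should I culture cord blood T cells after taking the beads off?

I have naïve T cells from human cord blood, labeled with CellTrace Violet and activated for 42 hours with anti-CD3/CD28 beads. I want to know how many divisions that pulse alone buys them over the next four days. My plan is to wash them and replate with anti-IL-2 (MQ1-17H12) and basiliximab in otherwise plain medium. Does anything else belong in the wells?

Best answer: Yes, add 31.6 U/mL IL-2 alongside 5 µg/mL anti-IL-2 and 1 µg/mL basiliximab. With blockers alone, cells die, leaving too few to show reliably where division levels off. Although this dose exceeds what the antibodies neutralize, under CD25 blockade it supports naïve T cell survival without appreciably extending division.

The recipe comes from one laboratory, so check it on cord blood against antibodies-only wells. Late survival should improve, while mean division number should match wherever both conditions have enough cells. If division rises, use less IL-2.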